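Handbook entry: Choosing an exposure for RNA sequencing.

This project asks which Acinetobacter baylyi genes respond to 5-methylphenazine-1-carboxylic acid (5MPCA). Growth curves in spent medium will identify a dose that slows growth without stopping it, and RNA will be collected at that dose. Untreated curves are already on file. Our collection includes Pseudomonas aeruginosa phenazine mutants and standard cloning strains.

1. Choose E. coli K-12 with a plasmid constitutively expressing phzA-G, phzM and a phzS allele frameshifted at nucleotide 998. Pseudomonas phzS mutants can lack appreciable 5MPCA in overnight medium, so you could end up sequencing a response to other secretions.
2. Culture overnight in LB, shaking at 30 °C. Maintain selection to protect yield, provided Acinetobacter tolerates the drug.
3. Process empty-vector, phzA-G-only and complete-pathway strains identically, because depleted medium, antibiotic and other phenazines also affect transcription.
4. Remove cells at 7,000 × g for five minutes, followed by 0.22 µm filtration.
5. Verify each batch, since experience elsewhere is inconsistent. Mix a sample 1:1 with methanol and seek m/z 239.0815, within 10 ppm, by positive-mode LC-MS. Redness alone is unreliable.
6. Immediately before dosing, bring all filtrates to 5 mM dithiothreitol, because reduction raises potency. Titrate the reductant separately to reveal its own effects.
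7. Select the exposure from twofold dilutions beginning with neat filtrate. Aerate well, because activity needs oxygen.
8. Label the RNA as exposed to 5MPCA plus pyorubin, since these red derivatives form spontaneously.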